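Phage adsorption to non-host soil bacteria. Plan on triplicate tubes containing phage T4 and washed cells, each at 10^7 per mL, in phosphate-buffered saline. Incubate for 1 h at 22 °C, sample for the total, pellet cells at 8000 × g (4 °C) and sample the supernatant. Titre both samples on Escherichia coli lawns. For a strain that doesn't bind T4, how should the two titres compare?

If this assay misled you, the likeliest route would be phage disappearing from the supernatant without binding cells, so I would work back through the steps that separate your two samples.

The main one is the spin, because T4 is large enough to sediment a little by itself. At roughly 900 S, it would move about 0.3 mm per minute at 8000 × g in cold buffer. Over five to ten minutes, that is only a few millimetres, giving a loss of roughly 10 to 20% in a small tube and less in a deeper one. That is comparable to plaque-counting scatter. A spin of half an hour or more could imitate real adsorption, as could skimming only the very top of the liquid. Keep it to about five minutes, withdraw most of the supernatant and mix it before diluting. A cell-free tube spun alongside would measure this loss.

Phage can also stick to plastic or lose infectivity during an hour in protein-free buffer, and at 10^7 per mL that loss could be noticeable. However, you take the total after the incubation, so it lowers both titres equally. Only additional loss during the brief spin and transfer would separate them, and that should be small.

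Finally, the total sample carries soil bacteria onto the lawn, where they might inhibit E. coli or obscure plaques. Reaching countable plaques takes around a ten-thousandfold dilution, leaving only about a hundred of these cells among roughly 10^8 indicator cells, so interference is unlikely.

For a strain that doesn't bind T4, the two titres should be essentially equal, with a supernatant-to-total ratio near 1 within plating error. Both should be near 10^7 PFU per mL, or somewhat lower together if the tube takes up phage. I wouldn't read a shortfall of 10 to 20% as adsorption.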